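Dear colleague,

A quick look at a freshly injured zebrafish retina could persuade you that it holds far fewer macrophages than it does. The fluorescent reporter that reliably marks them in healthy fish is missing from many after injury. Perhaps newcomers are slow to switch it on, or activated cells turn it down.

You could be similarly fooled by fly larvae. After a long pulse of genetically triggered killing and some recovery, a stress reporter appears mainly in survivors. Dying cells do respond, but advanced death probably depletes their reporter. In each tissue, the cells' condition may be what hides them from the marker.

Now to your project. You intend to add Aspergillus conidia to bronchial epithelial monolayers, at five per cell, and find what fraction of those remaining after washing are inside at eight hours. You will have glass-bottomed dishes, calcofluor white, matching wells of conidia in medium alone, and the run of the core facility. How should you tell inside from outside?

It is tempting to add the dye last and call whatever stays dim internal. But then you would be trusting a marker to behave alike in comfortable and stressed cells, just where markers tend to fail. Your cell-free wells are the healthy retina, reassuring but unrepresentative. Your cocultured conidia resemble the silent fly cells, although they need not be dying. The epithelium damps their metabolism, and probably keeps them from building stainable wall. You could conclude that most were engulfed when only a small minority were.

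Because external conidia can stain so faintly, let position decide. Rescheduling helps with the flies, but this dimming arrives ahead of uptake. Use your calcofluor before infection, simply to locate every conidium. At eight hours, fix and give the cells 30 minutes in 5 µg/mL fluorescent wheat germ agglutinin. Take complete confocal z-stacks, since one plane can make a perched conidium look swallowed. Inspect 100–200 per dish from the side, and count as internal only those wholly within the membrane outline.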